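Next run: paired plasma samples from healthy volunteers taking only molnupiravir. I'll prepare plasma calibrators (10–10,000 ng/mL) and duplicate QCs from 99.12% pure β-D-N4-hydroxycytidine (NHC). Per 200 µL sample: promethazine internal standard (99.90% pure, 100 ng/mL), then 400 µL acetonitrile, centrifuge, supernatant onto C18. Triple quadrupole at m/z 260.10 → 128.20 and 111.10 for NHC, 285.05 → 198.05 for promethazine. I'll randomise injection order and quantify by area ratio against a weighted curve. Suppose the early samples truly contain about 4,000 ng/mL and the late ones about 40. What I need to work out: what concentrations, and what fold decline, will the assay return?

Molnupiravir is largely hydrolysed to NHC before reaching the circulation, so little prodrug remains to inflate the early result by converting in the tube. When acetonitrile is added, NHC, which is essentially unbound to protein, stays mainly in the supernatant. Dilution and any fraction trapped in the pellet are shared by the plasma calibrators and cancel.

At the ion source, promethazine will not closely track suppression of the much more polar NHC. However, plasma calibration accounts for the typical suppression, and these are healthy volunteers without other medication. Any remaining individual difference should shift both members of a pair similarly, modestly affecting the concentrations while largely cancelling from their ratio.

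At detection, either compound or its impurities could in principle enter the other's channel. The precursors are 25 mass units apart, far beyond their isotope envelopes or the isolation window, and the fragments also differ. The common sodium and ammonium adducts of NHC, at about 282 and 277, miss 285. Promethazine's 0.10% impurity amounts to about 0.1 ng/mL, only 0.25% of the late concentration even if all of it behaved as NHC, and it is equally present in the calibrators. The NHC standard's 0.88% impurity amounts to about 35 ng/mL at the 4,000 ng/mL level. That could matter only if a substantial part shared promethazine's retention, precursor and fragment, which is implausible for nucleoside-related impurities. Leaving the standard's purity uncorrected would raise both results by under 1% without changing their ratio.

The assay should return about 4,000 ng/mL and 40 ng/mL, a decline of about 100-fold. Both lie within the weighted curve, with the late samples four times above the lowest calibrator, so ordinary analytical error of roughly 10–15% on each is a reasonable expectation.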